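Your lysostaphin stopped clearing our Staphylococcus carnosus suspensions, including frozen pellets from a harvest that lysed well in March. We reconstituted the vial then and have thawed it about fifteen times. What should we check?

Most likely the stock has lost activity after fifteen thaws and storage in solution. Failure on pellets from the March harvest makes a change in the cells unlikely, leaving the enzyme or the buffer.

To separate them, wash one of those pellets and resuspend portions to an OD600 of about 1 in your current buffer and in fresh 50 mM Tris, 150 mM NaCl, pH 7.5. Test each with old enzyme, a new vial and no enzyme, using 20 µg/mL at 37°C. Active enzyme should lower the OD substantially within 30 minutes.

If only the new vial works, discard the old one. If both work only in fresh buffer, remake yours, checking the pH and any added EDTA, since lysostaphin needs zinc. If nothing clears, check the dilution arithmetic, then add SDS to 1% to a sample from each tube. Sudden clearing or viscosity only in the enzyme tubes means the walls were being digested and the cells just needed help bursting.

While waiting for a replacement, try five to ten times more old stock for longer, or use bead beating if shearing is acceptable. Make the new stock at 1 to 2 mg/mL in 20 mM sodium acetate, pH 4.5, unless its datasheet says otherwise, and freeze single-use aliquots at −20°C.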